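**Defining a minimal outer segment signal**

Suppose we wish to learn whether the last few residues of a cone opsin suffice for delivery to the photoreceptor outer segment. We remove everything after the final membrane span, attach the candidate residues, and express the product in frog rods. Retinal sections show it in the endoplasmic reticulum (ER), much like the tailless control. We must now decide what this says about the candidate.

A sufficiency test requires a carrier that can be exported. According to the positive-inside rule, lysines and arginines on the cytoplasmic side help establish how a helix sits in the membrane. Deleting them may trap the carrier even when its signal is functional.

Begin by finding the first native basic residue beyond the span. If it was deleted, build a two-by-two panel in which that residue and the candidate are each present or absent. Export confined to the construct containing both indicates that the original junction concealed the signal's activity. Test an uncharged substitute as well, and restore amphipathic helices or lipid anchors separately. Use a small N-terminal epitope, since a fluorescent protein at the cut may stabilize the truncation.

Express delivery as background-corrected outer segment signal divided by whole-cell signal, averaged within each animal. Full-length, untargeted and ER-resident standards distinguish targeting from default delivery. Where possible, remeasure all constructs without endogenous opsin, which may assist transport.

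This reasoning rests on incomplete rescue of a single receptor. The panel checks whether it extends to yours.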